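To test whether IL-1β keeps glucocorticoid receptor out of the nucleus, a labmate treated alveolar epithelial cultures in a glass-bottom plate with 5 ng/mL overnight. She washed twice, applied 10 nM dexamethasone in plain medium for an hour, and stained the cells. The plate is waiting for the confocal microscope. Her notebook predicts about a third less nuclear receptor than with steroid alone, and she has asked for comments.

Her prediction should be close to no change. A drop of about 30% applies when overnight IL-1β also stays through the steroid challenge, and her washes removed it. An effect that develops slowly can still disappear within an hour. She should repeat the plate with cytokine before, during, in both phases and in neither, washing all wells alike. Only exposure in both phases is likely to inhibit clearly. The evidence is limited to one cell line and allows a small residual effect, so she needs that comparison before calling IL-1β inactive.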